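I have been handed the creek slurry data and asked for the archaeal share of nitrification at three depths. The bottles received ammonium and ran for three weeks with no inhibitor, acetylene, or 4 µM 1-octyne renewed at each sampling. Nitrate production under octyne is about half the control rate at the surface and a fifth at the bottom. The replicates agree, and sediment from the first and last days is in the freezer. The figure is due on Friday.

Those ratios are only ceilings, because even renewed octyne can leave sediment bacteria substantially active. Weaker inhibition at the surface would produce this same profile. I will first run bacterial amoA qPCR on the frozen samples, since growth alongside nitrate production under octyne means bacteria escaped. If they did, I need their remaining activity fraction, f, at each depth, from a growth model fitted jointly to nitrate and gene counts across treatments. The modeled uninhibited rates will give the shares. Until then, my axis reads "octyne-resistant nitrification, possibly including bacteria."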